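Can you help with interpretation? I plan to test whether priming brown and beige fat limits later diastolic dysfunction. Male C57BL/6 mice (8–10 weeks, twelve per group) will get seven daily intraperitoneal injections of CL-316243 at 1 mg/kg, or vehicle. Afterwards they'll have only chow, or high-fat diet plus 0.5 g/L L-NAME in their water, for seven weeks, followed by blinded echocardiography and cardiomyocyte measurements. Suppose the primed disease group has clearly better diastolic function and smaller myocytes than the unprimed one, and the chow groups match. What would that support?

High-fat diet plus L-NAME combines metabolic and hypertensive stress, and seven weeks is a reasonable period for diastolic dysfunction and hypertrophy to develop. Provided the unprimed disease group is impaired relative to chow, better function and smaller myocytes in the primed group are two complementary signs of protection. The matching chow groups argue against priming simply producing smaller myocytes or different filling in every heart.

One might wonder whether CL-316243 is just acting on the heart or vessels at the time of measurement, since β3 receptors are not confined to fat. That would require active drug to remain seven weeks after the last injection, which is implausible for this water-soluble compound. Dosing also ends before the challenge begins, so the benefit must stem from a change that outlasted the treatment, even if it mainly slowed the early stages of disease.

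A week at 1 mg/kg is a standard way to activate brown fat and induce beiging, which makes adipose tissue the leading candidate for that change. These measurements would not establish the route, which could include lower weight gain or blood pressure, or prove that thermogenic fat is required.

The result would support the conclusion that brief β3-agonist priming gives lasting protection against later diastolic dysfunction and cardiomyocyte hypertrophy in male mice under this challenge, as your brown and beige fat hypothesis predicts.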